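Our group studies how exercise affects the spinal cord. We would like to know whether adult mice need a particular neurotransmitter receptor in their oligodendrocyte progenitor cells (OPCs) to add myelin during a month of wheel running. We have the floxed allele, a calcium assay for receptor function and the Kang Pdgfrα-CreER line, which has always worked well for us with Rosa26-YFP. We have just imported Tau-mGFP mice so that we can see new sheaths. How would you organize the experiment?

The detail that matters is that your new cross would put the Kang driver together with Tau-mGFP. Despite its specificity with Rosa26-YFP, this driver can give such widespread GFP with Tau-mGFP that single OPCs and oligodendrocytes cannot be identified. Neither dropping to one tamoxifen dose nor collecting at a week is likely to help. The evidence is limited and the cause unknown, so inspect a few cords if you want to check that pairing yourself.

1. Obtain the Rivers Pdgfrα-CreERT2 line for tracing. It is a separate transgenic that recombines roughly half of OPCs. Verify its origin, because the names are easily confused.
2. Cross it to Tau-mGFP and examine pilot cords 7 and 30 days after induction, alongside vehicle-treated and Cre-negative animals. Stain for GFP and PDGFRα, and breed the running cohorts only if you can resolve individual lineage cells.
3. Score green cells with PDGFRα as OPCs, those with neither PDGFRα nor internodes as premyelinating, and those with internodes as myelinating. Labeled OPCs are normal in this cross. Make sure that the same share of OPCs is labeled in each genotype before comparing fates or sheaths.
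4. Estimate deletion with your calcium assay. Divide the mean loss of response in Rivers mice by the mean loss in Kang mice, then multiply by the fraction deleted in Kang mice. GFP cannot tell you which cells have lost the receptor.
5. Repeat the running experiment with Kang mice that lack Tau-mGFP. Supply 0.2 mg/mL EdU in the drinking water from day 7 for about 24 days, verify that nearly all spinal OPCs have incorporated it, and compare densities of cells positive for both EdU and CC1. Measure OPC density and survival with this driver too.

The last step matters most if tracing shows no difference, since OPCs that keep the receptor could conceal a real requirement for it.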